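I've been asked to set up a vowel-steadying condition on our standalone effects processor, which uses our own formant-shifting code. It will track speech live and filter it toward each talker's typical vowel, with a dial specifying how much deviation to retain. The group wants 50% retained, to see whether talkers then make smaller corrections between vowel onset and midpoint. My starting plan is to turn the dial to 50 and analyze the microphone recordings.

The feedback will be made by estimating formants on the fly and filtering the voice, so the dial only records what I requested. One custom Audapter mode leaves about half the measured mid-vowel deviation when asked to leave none, despite magnifying accurately on average. Our box could do better or worse, so I need its own figure.

I'll record input and headphone output with the dial at 0, and at 100 as a control. Offline, I'll track F1 and F2 over 40–60% of each vowel, and also over 5–30%, because we're asking about corrections within the vowel. Each value becomes 1200 × log2(F / median), relative to the talker's baseline for that vowel. The root of the two summed squares gives a trial's distance. Mean output distance over mean input distance gives each talker's ratio in each window.

I'll specify now that ratios of 1 or more under attenuation mean exclusion, and report ratios with dial settings. If zero already retains about half, I'll start near zero. If it retains clearly less, I'll turn the dial up and remeasure until the recordings show our target.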